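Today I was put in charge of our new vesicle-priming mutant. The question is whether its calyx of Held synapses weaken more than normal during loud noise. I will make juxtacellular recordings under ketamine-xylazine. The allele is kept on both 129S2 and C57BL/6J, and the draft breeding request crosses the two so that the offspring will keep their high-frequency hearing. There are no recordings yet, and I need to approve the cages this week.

The cross is what I need to change. Those hybrids fire at least twice as fast in silence as C57BL/6J and barely depress further with sound, probably because their baseline is already depressed. Roughly, evoked/baseline strength = (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate), with f the fraction depleted per spike and τ the recovery time constant. Fast background firing would push both genotypes toward one, and I could miss a real phenotype.

I will request pure C57BL/6J littermates, record at 30–60 days, and settle the hearing worry with auditory brainstem responses. Cells below 20 Hz will tell me most, so I should record two to three times as many cells as I need in that group.

For each cell I will log spontaneous rate, play 400 ms noise bursts at 80 dB SPL, and divide the mean maximum EPSP slope in the final 50 ms by its pre-sound value. Quiet controls should land near 0.6. I will compare genotypes separately below and above 20 Hz, checking that their firing rates match. The strain evidence is thin, so my first controls must confirm it.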